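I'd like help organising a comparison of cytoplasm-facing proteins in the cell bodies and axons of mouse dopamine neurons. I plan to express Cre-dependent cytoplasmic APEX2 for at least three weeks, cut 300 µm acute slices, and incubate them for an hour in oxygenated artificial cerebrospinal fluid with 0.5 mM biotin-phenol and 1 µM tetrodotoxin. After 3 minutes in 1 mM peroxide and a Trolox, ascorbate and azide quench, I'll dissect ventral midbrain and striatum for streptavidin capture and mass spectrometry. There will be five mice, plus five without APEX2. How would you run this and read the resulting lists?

If I imagine these lists misleading me despite clean controls, my first suspect is labelling inside organelles, which mice without APEX2 couldn't reveal. But biotin-phenoxyl radicals are short-lived and cross membranes poorly. Slicing damages cells mainly near the surfaces, and ruptured cells tend to lose soluble APEX2, so intact cells should dominate the signal. I'd expect little matrix or luminal labelling. Outer mitochondrial membrane proteins are legitimate hits, as are some intermembrane-space proteins reached through porins. Nuclear labelling depends mainly on enzyme entering through pores, so I'd use an export-tagged construct and check its distribution by staining.

My other concern is that the regions contain different amounts of labelled cytoplasm, which could make nearly everything look enriched on one side. That is likely, but normalising after background filtering handles it.

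I would run it as planned, with expression restricted by a dopamine-specific Cre driver, identical peroxide timing, prompt quenching, removal of free biotin-phenol and stringent washes. I'd first retain proteins enriched over the matching APEX2-negative region, which removes endogenous biotinylated carboxylases and bead binders. Then I'd normalise those proteins and compare regions paired within each mouse. Tyrosine hydroxylase should appear in both, with presynaptic release proteins favouring striatum and translation machinery favouring midbrain, while matrix and luminal markers should show little enrichment. I'd read the results as relative abundance of cytoplasm-accessible proteins in axonal versus somatodendritic compartments, since midbrain includes dendrites, without treating non-detection as absence.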